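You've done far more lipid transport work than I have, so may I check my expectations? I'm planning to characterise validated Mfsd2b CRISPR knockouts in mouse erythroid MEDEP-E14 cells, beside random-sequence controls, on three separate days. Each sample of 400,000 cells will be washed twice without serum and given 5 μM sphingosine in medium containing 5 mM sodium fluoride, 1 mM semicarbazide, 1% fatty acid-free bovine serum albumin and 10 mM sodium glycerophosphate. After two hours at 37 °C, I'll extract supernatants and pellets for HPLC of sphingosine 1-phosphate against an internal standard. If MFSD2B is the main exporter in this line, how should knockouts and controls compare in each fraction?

I start with the route: sphingosine enters the cells, sphingosine kinase phosphorylates it, and the charged product needs a transporter to leave. Fluoride, glycerophosphate and semicarbazide suppress the phosphatases and lyase, so S1P that cannot leave should mostly accumulate.

If the result misled me despite good controls, I would first look at the acceptor, because both genotypes share it. Could 1% albumin without HDL cap export and hide a difference? That is about 150 μM albumin, against at most 5 μM S1P even with complete conversion. A thirtyfold excess of an established S1P carrier should be an ample sink. Plasma might give a different absolute rate, but albumin cannot pull S1P from the inner leaflet, so it should neither bypass the transporter nor create a false dependence on it.

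I would also wonder whether fluoride, by inhibiting glycolysis, lowers ATP enough to starve the kinase or make the cells leak. The internal standard would see neither effect. But these are nucleated cells with mitochondria, incubated in medium for only two hours, and both genotypes get the same exposure. Synthesis would have to collapse, or a substantial share of cells rupture, to erase the contrast. I think that unlikely, and measuring both fractions would reveal failed synthesis anyway.

So, if MFSD2B is the main exporter, I expect the knockouts to have much less S1P in the supernatant and more in the pellet than the controls. A small extracellular residue from other routes or damaged cells would be unsurprising. The totals may be broadly similar, although residual degradation of retained S1P could make the pellet gain smaller than the supernatant loss. I would report both amounts and the fraction exported, which should fall sharply in the knockouts.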